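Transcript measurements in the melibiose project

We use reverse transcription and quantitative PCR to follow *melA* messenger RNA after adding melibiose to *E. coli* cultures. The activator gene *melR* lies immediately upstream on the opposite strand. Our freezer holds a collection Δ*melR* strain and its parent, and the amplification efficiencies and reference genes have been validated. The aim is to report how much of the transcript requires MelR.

Establish the deletion's endpoints before interpreting any fold change.

1. Align the homology arms of the knockout's construction primers to the parent genome, because the DNA between them is gone.
2. Check that interval against current annotations of *melA* and its control elements. A damaged promoter can lower transcript levels just as a missing activator does, and reference genes cannot distinguish the two.
3. If they overlap, remake the deletion inside *melR*, clear of those elements, and sequence both junctions before repeating the measurement. Only an intact target can report on regulation.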